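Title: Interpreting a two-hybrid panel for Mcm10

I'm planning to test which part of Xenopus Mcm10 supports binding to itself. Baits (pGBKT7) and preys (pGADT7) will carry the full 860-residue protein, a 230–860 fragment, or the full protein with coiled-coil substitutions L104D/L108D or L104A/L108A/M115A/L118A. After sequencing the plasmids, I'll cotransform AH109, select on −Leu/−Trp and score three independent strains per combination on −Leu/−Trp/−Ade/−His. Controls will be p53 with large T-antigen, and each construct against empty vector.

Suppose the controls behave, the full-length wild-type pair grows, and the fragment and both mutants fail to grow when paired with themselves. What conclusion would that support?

The Gal4 assay relies on soluble proteins that fold in yeast, enter the nucleus and do not activate the reporters alone. Mcm10 is a modular nuclear protein, so it fits well. Growth of the wild-type pair with clean empty-vector controls shows that both fusions work, and the vectors supply nuclear localisation signals even to the fragment.

The negatives also rely on the altered proteins being present, which neither sequencing nor growth on −Leu/−Trp establishes. For poor expression to explain everything, however, the deletion and both substitution sets would each have to push a fusion below the reporter threshold. The fragment retains the internal and C-terminal DNA-binding domains, and the substitutions lie in a separate helix, well away from those folded cores. An unpaired helix could increase turnover, but that would not explain the fragment, which lacks it. Loss of one binding surface explains all three results more economically.

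The assay further assumes that host proteins do not bridge bait and prey. Yeast has replication proteins that might bind frog Mcm10, but a bridge would have to hold two copies and depend on these same hydrophobic residues. Direct coiled-coil pairing is likelier, although proving it requires purified protein.

Your result would support the conclusion that Mcm10 self-associates and that its first 229 residues, specifically the coiled coil around residues 104–118, are needed for the interaction detected in this assay. An anti-Myc blot for baits and an anti-HA blot for preys would confirm expression, and I would expect the reading to stand. The panel would not show that the coiled coil is sufficient, distinguish dimers from larger assemblies, or exclude weak residual binding below the stringent Ade/His threshold.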